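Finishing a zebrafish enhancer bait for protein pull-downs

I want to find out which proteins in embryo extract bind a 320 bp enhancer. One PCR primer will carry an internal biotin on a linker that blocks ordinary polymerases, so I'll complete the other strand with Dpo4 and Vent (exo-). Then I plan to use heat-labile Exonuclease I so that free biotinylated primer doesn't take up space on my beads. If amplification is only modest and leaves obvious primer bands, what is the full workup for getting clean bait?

Exonuclease I digests only single-stranded DNA, so any primer that becomes part of a duplex dimer survives the treatment. That matters because adding the nuclease straight to a Dpo4 and Vent (exo-) reaction can produce such dimers when primers and dNTPs remain. This is known from making templates at the bench, not from a controlled study. The likely reason is that short matches between primers hold better at 37 °C, where Dpo4 is still able to extend them. A dimer carrying your biotin could then occupy the very beads you want to keep free.

The key is to remove the polymerases and nucleotides before the digest. Here is the workup.

1. Run some of the PCR on PAGE to see how much primer is left. Direct addition is reserved for reactions where none is detectable, so obvious bands mean you need step 4.

2. Column-purify the PCR product. Don't treat this as a substitute for the later cleanup, since you are about to add fresh polymerases and dNTPs.

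3. Carry out bypass with Dpo4 and Vent (exo-) for 1 h at 55 °C.

4. Immediately purify the reaction on another silica column. This is the step that counts most, and it removes both enzymes, whichever is responsible. You will probably lose some DNA.

5. Bring the eluate into an exonuclease-compatible buffer containing magnesium.

6. Add 0.5 µl of heat-labile Exonuclease I per 100 µl and incubate for 4 min at 37 °C.

7. Park the tube on ice while the block heats to 80 °C, then inactivate for 1 min.

8. Column-purify again and elute in 50 µl of 10 mM Tris-HCl, pH 8.0.

9. Inspect the DNA by native and denaturing PAGE. Expect the full-length enhancer without a short dimer band, and load that material onto your beads.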